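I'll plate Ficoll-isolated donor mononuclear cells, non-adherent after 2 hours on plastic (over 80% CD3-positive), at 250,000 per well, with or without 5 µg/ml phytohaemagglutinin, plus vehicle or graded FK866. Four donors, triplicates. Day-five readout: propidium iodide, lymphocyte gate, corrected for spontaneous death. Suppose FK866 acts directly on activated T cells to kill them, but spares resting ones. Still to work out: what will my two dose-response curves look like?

I start from what FK866 does: it blocks NAMPT, so cells lose NAD+ at the rate they consume it. PHA-stimulated T cells grow, divide and use NAD+ quickly, whereas resting cells draw it down slowly. Five days should be long enough for depletion to become ATP failure and then membrane damage that propidium iodide can detect.

Could the non-T cells, up to a fifth of the preparation, distort this? They will be mostly B cells, NK cells and leftover monocytes. To reshape the curves, they would have to kill a large share of the T cells in a way that depends on both PHA and drug dose. I see little reason to expect that, and direct killing is already the premise. Residual monocytes actually help PHA work, while non-T lymphocytes in the gate should only shift the plateaus modestly. Purified T cells would matter for proving directness, but I don't need them to predict these curves.

I also think about the gate, because blasts grow larger and dying cells lose forward scatter. A tight gate around small, live lymphocytes could hide much of the death. That is readily handled by including blasts and shrunken cells while excluding fine debris. Cells that have fully disintegrated will still be missed, which may lower the plateau but shouldn't erase the separation.

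Plotting corrected death against log FK866 concentration, I expect the PHA curve to start at zero, rise sigmoidally with a midpoint of roughly 1 to 10 nM, and level off by a few tens of nanomolar with most cells dead. It will probably stop short of 100%, since some cells never activate. The unstimulated curve should stay near zero, perhaps creeping up at the highest doses. Donors will differ somewhat in midpoint and plateau, but each should show that clear separation.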